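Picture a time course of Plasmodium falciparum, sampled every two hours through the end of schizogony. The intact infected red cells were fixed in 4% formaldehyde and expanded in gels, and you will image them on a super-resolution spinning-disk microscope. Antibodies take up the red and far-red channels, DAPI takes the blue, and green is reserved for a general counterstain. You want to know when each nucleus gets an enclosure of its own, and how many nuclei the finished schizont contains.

In these gels, what an NHS ester shows depends on what you dilute it in. DyLight 488 NHS ester in plain PBS picks out dense protein, such as rhoptries and centriolar plaques. In 3% BSA, it traces the red cell membrane, parasite plasma membrane and nuclear envelope. Your chemistry training tells you to keep albumin away from an amine-reactive dye, but here that costs you the boundaries you came for.

So, after blocking, primaries and washes, put the dye at 10 µg/mL into 3% BSA/PBS with your secondaries and DAPI. The earlier block cannot substitute for BSA in this tube. Shake gently for 2.5 hours in the dark at room temperature, wash, re-expand in water, and image every 0.2–0.3 µm.

For counting, subtract green from DAPI to sharpen the gaps between nuclei, threshold automatically and inspect the surfaces. That works in segmented schizonts, so verify earlier time points by hand.

The evidence is limited, and you cannot call this a lipid stain. Try both diluents on one divided gel first, looking for nuclear rims.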